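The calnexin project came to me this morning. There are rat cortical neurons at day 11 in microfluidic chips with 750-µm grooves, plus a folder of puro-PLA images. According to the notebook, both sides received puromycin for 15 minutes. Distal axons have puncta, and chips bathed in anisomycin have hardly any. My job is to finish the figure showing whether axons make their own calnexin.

These images show new calnexin in axons, but leave its source open. Somata make far more protein than axons, and a little exported by fast transport could cross those grooves during the pulse. Puromycin might spread too. Chip-wide anisomycin cannot distinguish these possibilities from local synthesis.

I need three sets of chips from each independent culture. Set A gets axonal puromycin only, set S gets somatic puromycin only, and set B gets axonal anisomycin before axonal puromycin. I'll keep the dosed side at lower volume, pulse equally and fix at once.

Imaging both compartments matters most. Labelled somata in A mean isolation failed. In S, somatic puncta confirm labelling and axonal puncta reveal crossover.

Using puncta per tubulin-positive area at matched distances, I'll look for A above B, and ideally above S. If (S − B)/(A − B) is large, I'll shorten the pulse and remeasure. I won't subtract S from A, since A has no labelled somata to contribute. Finally, about 24 hours of axon-only calnexin siRNA should reduce the puncta.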